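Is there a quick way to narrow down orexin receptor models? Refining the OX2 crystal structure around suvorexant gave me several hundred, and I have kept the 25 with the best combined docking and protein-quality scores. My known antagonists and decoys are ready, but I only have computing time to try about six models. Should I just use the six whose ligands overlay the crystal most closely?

No, spend those slots on diversity. The overlay judges a ligand that will be absent during screening. Close matches can screen worse than the unrefined structure, and a flipped pose can shape the most useful site.

Record each model's contact types per residue as a binary fingerprint, then cut a Jaccard-distance tree into about five clusters. Run the best-scoring member of each, even a solitary outlier, and give the sixth slot to the crystal. Odd poses can also fail, so let early enrichment decide, then recheck with antagonists excluded from selection.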